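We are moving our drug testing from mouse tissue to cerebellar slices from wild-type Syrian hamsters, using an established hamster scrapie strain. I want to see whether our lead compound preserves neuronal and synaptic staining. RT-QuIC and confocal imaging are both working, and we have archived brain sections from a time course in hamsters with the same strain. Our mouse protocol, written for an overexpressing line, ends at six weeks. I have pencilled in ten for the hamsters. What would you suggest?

Base your endpoint on when cerebellar neurons disappear in your archived hamsters, and verify it in an untreated slice pilot before testing the drug. Padding an overexpressor schedule could leave you with no damage to prevent. Wild-type slices can be as slow as the animal: with CD1 mice and RML, expect prions to plateau around eleven weeks but protection comparisons to need days 140–168. Those dates do not transfer to hamsters, and slices from some species lag far behind the animal.

Harvest infected and mock slices every 28 days, continuing beyond the in vivo onset and checking that your cultures stay healthy. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. Cross-check against protease-resistant prion protein.

Do not stop at that plateau. Allow another nine to ten weeks as a provisional guess borrowed from mice. Then place most drug replicates where infected pilot slices clearly stain less than age-matched mocks.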